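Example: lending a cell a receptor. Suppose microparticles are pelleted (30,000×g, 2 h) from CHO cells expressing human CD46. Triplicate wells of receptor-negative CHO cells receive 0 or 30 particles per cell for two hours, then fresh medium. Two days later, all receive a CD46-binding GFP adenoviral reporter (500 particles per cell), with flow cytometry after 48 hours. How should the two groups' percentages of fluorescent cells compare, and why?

I start from the fact that CHO cells lack human CD46, so this vector should attach to them poorly, although they can internalise it and express GFP once it binds. Microparticles budding from donor membranes should carry CD46 facing outward, and fusion or membrane recycling can place it on the recipient surface.

I wonder whether enough survives the wait. Two days allows roughly two to four divisions, plus some protein turnover, so the borrowed receptor will be diluted considerably. But each of the thirty particles can carry multiple copies, the vector binds multivalently, and 500 vector particles per cell gives sparse receptors many chances. CD46 is also needed only at entry, not when fluorescence is read. I would expect dilution to limit the effect without erasing it.

Could microparticles increase uptake whatever their cargo? To rival a high-affinity receptor, a two-hour exposure to CHO-derived membranes would have to leave CHO cells substantially more permissive after a medium change and two days of growth. Any stimulation of endocytosis should have faded by then, and it would do little to fix poor attachment. Particles from parental CHO cells would test this formally, but I would expect them to give about the background level.

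I therefore expect a clearly higher percentage of GFP-positive cells in wells given 30 microparticles per cell, against a low background in untreated wells, because transferred CD46 gives the vector an attachment site. Probably only part of the population will respond, since transfer is uneven and the receptor is temporary.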